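Dear colleague,

A microscopist would naturally assume that vesicles stained for all forms of a protein, but not for its precursor, contain the cleaved form. Yet that pattern can appear in cells with no detectable cleaved protein. Possibly a fold or partner keeps the precursor antibody out.

A botanist can be similarly misled by oat sections in which some layers scarcely label for xylan, a wall polymer. Alkali reveals it there, probably by stripping acetyl groups. Both observers risk mistaking something inaccessible for something missing, which brings me to your project.

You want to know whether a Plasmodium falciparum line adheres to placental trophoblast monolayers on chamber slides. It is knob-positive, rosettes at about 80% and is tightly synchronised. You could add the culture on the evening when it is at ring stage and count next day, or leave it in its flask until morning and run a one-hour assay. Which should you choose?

Ask what else will be touching the cells when they meet their target. Whatever gets to a surface first can exclude later arrivals. By morning, your infected cells will be surrounded by red cells, which probably keep the monolayer away much as the wall's coating excludes antibody. You might wrongly decide that they cannot adhere.

You have no equivalent of alkali, since rosettes close up again after disruption and purified mature parasites stick to one another. You can, however, get there first. Reports on endothelium are mixed, and for trophoblast I am only extrapolating, so keep a morning slide as a check.

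Choose the evening start. Use unpurified rings at 5% parasitaemia and 1% haematocrit, 500 µL per well, without heparin, and confirm pigmented trophozoites next day. Even gentle rinsing may dislodge them, so lay both slides face down on supports in warm, bicarbonate-free RPMI for 30 minutes before fixing.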